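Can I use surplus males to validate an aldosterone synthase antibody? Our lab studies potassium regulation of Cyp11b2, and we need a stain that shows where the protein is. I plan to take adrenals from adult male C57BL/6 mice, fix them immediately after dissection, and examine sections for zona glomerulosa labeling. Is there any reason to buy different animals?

**Best answer:** Use the males you have. Sex becomes an obstacle when living mouse adrenal fragments are challenged with 5 mM K+ outside the body. Female tissue roughly doubles its Cyp11b2 mRNA in 90 minutes, whereas male tissue shows no detectable induction. Your glands go straight into fixative, so you are detecting enzyme that is already present, and the male zona glomerulosa expresses it.

Validate the antibody in the normal way. Follow the supplier's fixation and retrieval instructions, stain a dilution series, and image the sections with matching settings. Look for cytoplasmic labeling in glomerulosa cells just beneath the capsule, with the fasciculata and medulla unstained. Broad fasciculata staining would raise concern about cross-reaction with the closely related Cyp11b1.

Include a section without primary antibody to reveal background from the detection system. That control does not prove the primary is specific, so add known negative tissue too, ideally knockout adrenal if you can get it.

Nothing here requires a potassium challenge or a new animal order. Fix the male glands and start staining.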